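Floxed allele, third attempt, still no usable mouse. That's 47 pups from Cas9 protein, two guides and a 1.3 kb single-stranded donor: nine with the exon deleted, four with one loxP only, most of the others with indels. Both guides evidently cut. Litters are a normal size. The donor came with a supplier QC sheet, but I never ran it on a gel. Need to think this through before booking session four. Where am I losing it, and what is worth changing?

I'm most likely losing it at repair: two efficient cuts let the exon drop out before the donor is used. The four single-loxP pups show that donor gets in, but could reflect partial repair or truncated molecules. Normal litters argue against toxicity.

Before booking, I'll run the donor on a denaturing gel and replace it if it's smeared or short. I'll also check that each loxP disrupts its guide target, since otherwise correct alleles get recut, and that the arms are at least 60 to 100 bases. Then I'll sequence those four pups. The same loxP every time would suggest a bad donor end or unequal cutting, while a mixture favours partial repair.

My best route is probably already in the cage. I'll breed a mouse with one perfect loxP, use carrier sperm for IVF, and add the second site with one guide and an oligo with 60-base arms, starting at 30 ng/µl Cas9, 15 ng/µl guide and 10 ng/µl oligo. That allele's other cut site needs sequencing first, as an indel would mean a new guide. A homozygous sire costs another generation but gives every embryo the right chromosome. Either way, I must confirm that both sites transmit together.

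If none is usable, I'll deliver the donor by AAV before electroporating Cas9 and guides. First, though, I'll check IMSR for an existing conditional allele.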